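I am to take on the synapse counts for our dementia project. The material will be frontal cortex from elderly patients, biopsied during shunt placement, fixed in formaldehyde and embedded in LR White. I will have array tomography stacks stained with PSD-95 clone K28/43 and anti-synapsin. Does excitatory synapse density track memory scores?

Ordinarily I would just count puncta, though that mistakes any antibody failure for synapse loss. K28/43 does fail in autopsy cortex, where I would need an independent antibody, a known-good block and a sibling clone. But these are surgical biopsies in formaldehyde and LR White, and it labels such tissue well. I have no reason to replace it. I will keep K28/43, count puncta beside synapsin through the serial sections, leave out nuclei and lipofuscin, and compare each patient's count per volume with their score.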